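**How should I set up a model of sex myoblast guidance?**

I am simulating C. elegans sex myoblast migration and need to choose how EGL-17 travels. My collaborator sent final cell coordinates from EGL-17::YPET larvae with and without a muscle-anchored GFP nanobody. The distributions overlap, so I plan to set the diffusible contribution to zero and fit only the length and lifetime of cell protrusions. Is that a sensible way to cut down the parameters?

That fit would build in contact-only delivery on the strength of a perturbation that may have done nothing. A nanobody trap that holds Wnt can fail to collect EGL-17::YPET, so overlapping coordinates do not justify a zero.

Ask your collaborator for images of ligand on the muscle. If there is none, request animals expressing single-copy EGL-15(5A), the ligand's receptor, under the myo-3 promoter. You need three things from them before fitting:

1. Confirm that tagged ligand gathers on muscles near the source only when the receptor is expressed.
2. Measure ligand within myoblast outlines in z-projections after subtracting gut autofluorescence. Compare only correctly positioned cells at matched stages, since cells stranded far away take up different amounts anyway.
3. Score both myoblasts once migration should be complete. Expect around half to be misplaced, usually too far back.

Model this sink as a partial reduction. Cells that arrive may simply need little ligand, so they do not demonstrate a contact route. For a condition that abolishes dispersal, use membrane-tethered EGL-17, which gives fully penetrant defects.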